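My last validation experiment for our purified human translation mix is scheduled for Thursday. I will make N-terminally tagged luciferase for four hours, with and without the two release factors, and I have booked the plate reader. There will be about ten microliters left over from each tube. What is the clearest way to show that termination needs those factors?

Use the leftovers for a Western against the tag, because size is likely to tell you more than brightness. Over four hours, ribosomes lacking release factors can apparently slip past the stop by misreading it, leaving luciferase activity almost unchanged. Allow 0.11 kDa for each codon up to the next in-frame stop or the message end, and run a gel that separates those sizes. Heavier bands that appear on omission and withstand RNase A are your evidence of dependence. Experience elsewhere is mixed, so check both readouts in your own system.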